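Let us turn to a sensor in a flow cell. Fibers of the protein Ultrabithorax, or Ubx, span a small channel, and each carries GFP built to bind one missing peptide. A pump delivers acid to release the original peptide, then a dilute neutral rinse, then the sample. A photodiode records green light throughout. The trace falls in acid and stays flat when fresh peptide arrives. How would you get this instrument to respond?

Load new fibers, and put 1.0–1.25 M NaCl in both the acid reservoir and the refolding reservoir. A dilute rinse seems harmless, but it apparently lets negative residues bordering the vacant site latch onto positive Ubx. Pumping more peptide past a covered site achieves little. Salt shields those charges while the protein refolds. The amount matters, because half molar falls short, and 1.5 M leaves a glow that hides your response. This picture is inferred from limited evidence, so confirm your setting against a channel that receives no peptide.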